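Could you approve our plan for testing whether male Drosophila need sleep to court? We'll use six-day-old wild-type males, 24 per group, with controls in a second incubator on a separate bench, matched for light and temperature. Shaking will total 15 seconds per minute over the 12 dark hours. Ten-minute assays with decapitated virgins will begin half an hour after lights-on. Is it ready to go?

Vibration reaching the controls is the first thing most reviewers would query, and the separate bench takes care of it.

My concern is that a broad question rests on one dose, assessed at one point in the daily cycle. When a response depends on both, an unlucky pairing can make a real dependence invisible.

Yours is such a pairing. After shaking from ZT12 to ZT0, with ZT0 being lights-on, males court much as controls do, so you would probably conclude that sleep is dispensable. Yet courtship declines after ZT16-ZT4 and is severely impaired after 16 hours. Masking by morning arousal is only a conjecture, since moving the window also moves the test.

Before starting, extend the shaking to ZT12-ZT4, and move all assays, including the controls, to ZT4.5. Then add a group shaken twice as much per minute for half as long: 30 seconds per minute from ZT20 to ZT4. Don't substitute males shaken the previous day, since they can recover from mechanical stress overnight. With the total and the stopping time equal, much stronger courtship in the eight-hour group implicates prolonged sleep loss.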